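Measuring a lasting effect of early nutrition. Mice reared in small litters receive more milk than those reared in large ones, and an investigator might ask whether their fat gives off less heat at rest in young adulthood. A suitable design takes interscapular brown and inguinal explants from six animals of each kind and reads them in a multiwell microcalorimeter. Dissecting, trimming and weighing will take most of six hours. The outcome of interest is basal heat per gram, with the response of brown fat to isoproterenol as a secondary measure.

The most consequential choice in this experiment is the temperature at which finished pieces await the rest. Laboratory habit favors ice, on the reasoning that cold tissue runs down more slowly. Yet mouse brown and inguinal explants emerge from six hours in iced DMEM with reduced basal heat output. A mitochondrial preservation buffer is no cure. After the same period in iced BIOPS, brown fat produces about half its normal basal heat, even once it has equilibrated in assay medium. An investigator using ice would be measuring the effect of storage along with that of litter size.

The loss is easily overlooked. Brown fat with a diminished baseline still mounts a vigorous response to isoproterenol, and dividing by that baseline exaggerates the response. As a matter of arithmetic, halving the denominator doubles the fold change for any given stimulated output.

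Explants kept in DMEM at 37 °C retain most of their basal output in both depots, and brown fat keeps its agonist response. The working method follows from this.

Before starting, prepare high-glucose DMEM with GlutaMAX, HEPES and 1% BSA, dispense it into labeled tubes, and warm it. As each depot is removed, cut and weigh the explants, aiming for about 4–22 mg of brown fat or 40–175 mg of inguinal fat. Transfer each to its tube immediately and leave it at 37 °C.

When collection is complete, load all explants at once in DMEM, reserving some positions for medium without tissue. Give the vials 30 minutes to equilibrate and a further 15 minutes to stabilize, then record. Calculate basal output as sample heat flow minus blank heat flow, divided by mass in grams. Compare the rearing groups on this absolute scale, one depot at a time.

For the twelve mice considered here, place the 37 °C incubator beside the dissection station and set the loading time no more than six hours after the first pad is removed.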